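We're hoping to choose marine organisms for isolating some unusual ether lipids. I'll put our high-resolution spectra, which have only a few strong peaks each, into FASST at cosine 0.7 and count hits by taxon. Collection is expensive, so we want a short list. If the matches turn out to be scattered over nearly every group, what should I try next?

Before reading that as biology, remember that the search sees only a sketch of each measurement. Sketches of different things often agree, probably because the distinguishing details are missing.

Your few strong peaks could fit the simplified spectra of many unrelated lipids, sending you after organisms that lack your compounds. Raising the search cutoff wouldn't put the omitted peaks back.

Your next step, even if the list looks tidy, is to rescore every hit against its raw spectrum. Until then they're just candidates. Download the original scans by identifier, set aside any that are missing, and calculate cosines using all peaks, paired one-to-one within 0.02 Da. Keep those above 0.7 with three or more matched ions, reviewing two-ion cases yourself. Be prepared to lose most hits, and build your collection list from the taxa that remain.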